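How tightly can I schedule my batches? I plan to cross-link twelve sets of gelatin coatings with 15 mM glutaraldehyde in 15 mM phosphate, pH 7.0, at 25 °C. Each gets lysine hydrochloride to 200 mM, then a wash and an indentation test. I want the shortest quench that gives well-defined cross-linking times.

Your timetable rests on a dose chosen for being large. Beyond some point, larger doses often achieve less because their side effects grow. Gourd seeds soaked in bacteria carrying a gene-silencing vector give fewer silenced seedlings at high density than at moderate density, possibly from stress.

Likewise, your excess could lengthen the wait, leaving coatings more cross-linked than their labels say. Lysine hydrochloride brings salt, which probably explains why colour forms fastest near 50 mM here, with 200 mM trailing even 20 mM.

Provisionally allow 30 minutes at 50 mM, then wash, expecting only about three-quarters apparent conversion. Before booking the indenter, follow 20–200 mM in clear solution at 437 nm, alongside a salt control of 50 mM plus 150 mM NaCl. Schedule from the early curves, because overnight readings hide the lag, and confirm that stiffness holds steady after washing.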